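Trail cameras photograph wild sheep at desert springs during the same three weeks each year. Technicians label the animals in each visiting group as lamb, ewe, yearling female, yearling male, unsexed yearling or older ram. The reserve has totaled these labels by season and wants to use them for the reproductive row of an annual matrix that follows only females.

Start with what passes the lens. Suppose all classes are photographed at the same rate, and the groups contain A adult ewes, Y yearling females, M yearling males and L lambs.

Yearlings resemble ewes in photographs. Technicians therefore label some fraction p of the females and q of the males as ewes. Both fractions are unknown and vary with lighting, pose and personnel. The records contain:

Labeled ewes = A + pY + qM.

Labeled yearlings, including unsexed ones = (1 − p)Y + (1 − q)M.

The usual ratio is L / (A + pY + qM). Multiplying it by A returns fewer than L lambs whenever any yearling is mislabeled. Offering yearling labels does not prevent this, and no fixed adjustment repairs it.

Now add the two recorded totals. Both p and q cancel, leaving A + Y + M. The ratio to calculate each season is therefore:

R = lambs / (labeled ewes + all labeled yearlings) = L / (A + Y + M).

Rearranging gives L = R × (A + Y + M). The matrix has no M, but if the yearling sexes appear equally often, M = Y. With half the lambs female:

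Female lambs = 0.5 × R × (A + 2Y).

Yearling females thus receive the ratio twice without bearing any young. Including them only once would still lose 0.5 × R × Y daughters.

Finally, advance one year. Let F be the current female lambs, and let SL, SY and SA be annual lamb, yearling and adult survival. Next season has SL × F yearling females and SY × Y + SA × A adults. Substituting these, with next season's R, gives the coefficients of F, Y and A:

[2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA].

As a check, imagine 48 ewes, six yearlings of each sex and 20 lambs. R is one third, and 0.5 × (1/3) × 60 returns the expected ten daughters.

If independent information shows unequal yearling sexes at the springs, use 1 + M/Y in place of 2. Nothing in this algebra recovers lambs that the cameras miss.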